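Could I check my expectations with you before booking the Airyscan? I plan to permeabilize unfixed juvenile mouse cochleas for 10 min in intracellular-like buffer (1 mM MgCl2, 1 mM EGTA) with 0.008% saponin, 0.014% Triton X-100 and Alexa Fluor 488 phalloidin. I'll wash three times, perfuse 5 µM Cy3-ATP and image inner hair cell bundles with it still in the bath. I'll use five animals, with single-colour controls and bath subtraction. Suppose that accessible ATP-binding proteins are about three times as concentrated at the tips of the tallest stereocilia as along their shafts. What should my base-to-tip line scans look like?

The bundle signal will combine bound Cy3-ATP with free probe in and around each stereocilium. The first concern is that the 5 µM bath could swamp the bound signal, or that subtraction could overcorrect because the actin core displaces solution. That displacement amounts to roughly 1 to 2 µM of probe, so it matters if bound probe is similarly scarce. Stereocilia are rich in myosins and other ATP-binding proteins, making detectable tip binding likely, although a faint shaft could subtract to nearly zero.

Occupancy also matters. Myosins can hold fluorescent nucleotide at this concentration, whereas weaker binders will be mostly empty, and filamentous actin exchanges very little. Erasing a threefold enrichment would require tip proteins to give only a third as much signal per molecule. That is unlikely for a myosin-rich compartment, and the supplied magnesium and continuing presence of probe favour binding.

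Finally, Airyscan resolution is roughly 150 nm laterally and 400 nm axially, so a thin tip cap will blur into its surroundings. This should lower and broaden the peak without removing it.

The scans should therefore show a low, fairly level Cy3 signal along the shaft, rising to a peak in the last few hundred nanometres, where phalloidin falls away. A peak of roughly two to three times the shaft is a reasonable expectation, although the ratio will not measure protein abundance exactly. Lines should avoid shorter-row tips, which could add intermediate bumps, and excess unlabelled MgATP would confirm that the peak reflects nucleotide binding.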